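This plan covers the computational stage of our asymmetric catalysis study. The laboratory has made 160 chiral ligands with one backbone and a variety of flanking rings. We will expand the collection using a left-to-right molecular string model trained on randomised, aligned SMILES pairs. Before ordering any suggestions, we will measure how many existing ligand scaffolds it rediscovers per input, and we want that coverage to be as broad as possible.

Most people would seek variety by starting SMILES at atoms all over each ligand. Yet this kind of model seems to conserve the opening and rework the rest, so many such starts would expose the backbone to change. We will instead lead with the backbone. After matching it by substructure, we will enumerate shuffled, noncanonical SMILES and select one per ligand that starts there and completes it soonest. The benefit is unproven for catalysts, so we will first compare backbone survival and scaffold recall with canonical and randomly started inputs.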